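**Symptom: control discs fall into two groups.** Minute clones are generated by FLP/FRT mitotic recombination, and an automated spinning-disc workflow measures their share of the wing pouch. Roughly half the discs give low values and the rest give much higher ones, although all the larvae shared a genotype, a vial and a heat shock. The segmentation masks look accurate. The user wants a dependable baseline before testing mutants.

**Likely cause:** The sample contains both sexes, and the low group is probably male. Minute coverage is substantially lower in males with mitotic recombination, just as with flip-out clones.

**Confirm:** Sex fresh larvae from one vial before dissection, then plot loser area divided by pouch area for each sex. This check matters because the supporting evidence comes from one laboratory.

**Fix:** Use one sex, or analyse the two separately, with same-sex controls in every heat shock. Do not discard the low discs or average the clusters. An average shifts with the sex ratio, so excess females resemble rescue and excess males resemble enhancement.

**If induction is suspected:** Try neutral clones, which should show no gap. Moving to an autosomal hs-FLP should leave the Minute gap in place.

**Before interpreting mutants:** Extend stacks to the basal surface and score the apoptotic fraction of losers within 8 µm of winners and in clone centres. Border death is not detectably different between sexes, so low male coverage may reflect growth and does not establish stronger competition.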